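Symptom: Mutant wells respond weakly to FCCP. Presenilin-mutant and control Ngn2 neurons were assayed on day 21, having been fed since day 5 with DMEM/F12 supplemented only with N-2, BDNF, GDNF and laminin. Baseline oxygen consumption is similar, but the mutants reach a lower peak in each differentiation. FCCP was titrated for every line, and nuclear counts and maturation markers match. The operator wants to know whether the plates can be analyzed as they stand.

Assessment: The plates can be analyzed normally. Culture medium becomes a concern when young presenilin-mutant neurons look like controls after growing in antioxidant-rich B-27, which can conceal a loss of spare capacity. That case calls for B-27 minus antioxidants from day 5 and measurements out to day 20. These cultures received N-2, which lacks B-27's antioxidant mixture, and they already show a difference. There is no reason to repeat them in another medium.

Action: Subtract the rate after rotenone and antimycin A from both the last baseline rate and the FCCP rate. Divide the corrected maximal value by the corrected basal value, then compare lines using independent differentiations as replicates. The titration, counts and markers argue against poor dosing, cell loss or delayed development.

Reporting: State that the mutants have lower spare capacity in this medium, and give its composition, including its limited antioxidant support. Results for this phenotype are mixed across labs, so confirm yours in another clone or an isogenic pair before attributing it to the mutation.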